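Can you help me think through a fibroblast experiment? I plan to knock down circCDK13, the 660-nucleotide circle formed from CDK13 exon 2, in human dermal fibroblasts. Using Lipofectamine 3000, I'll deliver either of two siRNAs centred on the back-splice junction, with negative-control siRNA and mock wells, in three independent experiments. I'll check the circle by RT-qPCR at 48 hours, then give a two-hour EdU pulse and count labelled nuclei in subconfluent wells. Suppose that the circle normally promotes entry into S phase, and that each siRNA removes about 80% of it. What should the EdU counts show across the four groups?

An siRNA needs extensive pairing to direct cleavage, and the back-splice junction exists only in the circle. Linear CDK13 mRNA shares exon 2, but matches only about half of a junction-centred siRNA at either end of that exon. That is too little for efficient cleavage, so appreciable loss of CDK13 protein is unlikely.

Both siRNA groups should therefore show a lower percentage of EdU-positive nuclei than the negative-control and mock wells, because fewer cells will be in S phase during the pulse. The two knockdowns should give similar reductions, and the two controls should resemble each other. Expect labelling to persist in some cells, since 80% knockdown need not mean 80% less replication.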